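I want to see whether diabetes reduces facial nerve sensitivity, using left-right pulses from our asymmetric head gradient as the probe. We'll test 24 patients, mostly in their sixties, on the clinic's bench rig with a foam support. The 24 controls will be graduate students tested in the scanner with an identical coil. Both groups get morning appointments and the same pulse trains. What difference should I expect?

Notice that your groups differ in setting and age as well as in diagnosis. Whenever a measurement responds strongly to things that travel with group membership, it can produce a convincing difference without any contribution from the condition being studied.

I would expect higher thresholds in your patients even if diabetes does nothing. They are decades older, and without images their heads will probably lie farther out, because shoulders limit errors in the other direction. You could report sensory loss that really belongs to the design. Rough agreement on the shoulder-stimulating axes wouldn't exclude this.

The left-right axis is unusually sensitive to both influences. Its scanner threshold can be a third or more below its bench value, and a centimeter footward can add about 20 mT/m. Those sizes come from one coil, and how much of the gap is due to age, position or anatomy is unresolved.

Test both groups in the scanner, with controls spanning the patients' ages. Use the same RF coil at deepest insertion, and measure each glabella's offset from isocenter on localizers. Repeat at 2 and 4 cm footward to learn your slope, then compare groups in a logistic model that includes age and offset, retaining anyone who feels nothing at the hardware limit.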